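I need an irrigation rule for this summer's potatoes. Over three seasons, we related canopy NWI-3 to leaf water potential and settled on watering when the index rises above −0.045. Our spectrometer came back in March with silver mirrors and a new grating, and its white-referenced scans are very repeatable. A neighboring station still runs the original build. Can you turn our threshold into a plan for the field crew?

Your threshold belongs to the old optics, so translate the new readings before anyone irrigates by them. Changed mirrors or gratings can shift a 970 nm index even after white referencing, and repeatability cannot reveal that. Overestimating R970/R880 by 2% raises NWI-3 about 0.01, which would trigger watering early. Evidence on such offsets is thin, so measure your own size and direction.

1. Borrow the neighbor's unit. It only approximates your former instrument, which adds uncertainty.
2. Read wet through dry potato plots with both units simultaneously, using identical height, field of view, panel and smoothing.
3. Graph d = original build − rebuilt against each pair's average. If d is level, add its mean to new readings. If it slopes, fit a Deming regression.
4. Verify on other plots another day that corrected differences center on zero.
5. Have the crew apply −0.045 to corrected values, checking leaf water potential early in the season and whenever readings lie within their uncertainty of the threshold.

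If borrowing fails, reestablish the threshold against leaf water potential.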